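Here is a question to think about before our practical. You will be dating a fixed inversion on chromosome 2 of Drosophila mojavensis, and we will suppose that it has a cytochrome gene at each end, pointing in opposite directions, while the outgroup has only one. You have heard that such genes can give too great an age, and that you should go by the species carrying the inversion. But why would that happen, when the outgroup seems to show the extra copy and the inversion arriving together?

It happens because there is time for two events after the outgroup leaves. First a gene duplicates, and the neighboring copies begin to diverge. Later an inversion breaks between them and moves one to its far end. Count their differences and you count that waiting time too. The outgroup missed both events, so it cannot tell you their order.

And fixed Drosophila inversions do break between duplicated genes, several times more often than chance predicts. The evidence for the age gap itself is thinner, being one gene pair's synonymous divergence, and clock error could also produce a mismatch.

Happily, you do the same thing in either case. Find the carriers on a dated tree. The inversion normally arose after they split from the closest noncarrier and before their own common ancestor. Then confirm with a family tree that your two genes are co-orthologs of the outgroup's, and divide their synonymous divergence by twice 0.0111 to get millions of years.

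In your practical report, give the species interval first. Keep the gene date as a working estimate if it falls inside, and label it separately as the duplication's age if it is clearly older.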